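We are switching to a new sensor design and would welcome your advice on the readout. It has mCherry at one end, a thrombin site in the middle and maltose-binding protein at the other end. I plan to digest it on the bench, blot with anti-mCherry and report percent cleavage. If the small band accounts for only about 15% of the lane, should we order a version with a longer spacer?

Check the other end first. A different design, mCherry–YFP in virus-particle lysates, shows several-fold less cleavage with anti-mCherry than with anti-GFP, and transfer-free release measurements agree better with the larger estimate. This isn't established for your fusion, but treat 15% as possibly a large underestimate, useful for broad comparisons. Run one partial digest in twin lanes, probing for mCherry and maltose-binding protein separately. Calculate cleaved/(cleaved + uncleaved) from unsaturated bands; a far lower mCherry value flags the problem. Order the longer spacer only if the second antibody and an assay without transfer also show weak cleavage.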